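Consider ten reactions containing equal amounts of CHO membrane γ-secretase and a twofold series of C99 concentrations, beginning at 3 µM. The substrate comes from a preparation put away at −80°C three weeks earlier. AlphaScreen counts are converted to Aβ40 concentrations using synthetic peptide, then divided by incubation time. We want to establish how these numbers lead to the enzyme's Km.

Write the reading as M = P + A, where P is true product and A is excess signal, tentatively attributed to aggregates bridging beads. Relative error, A/P, matters most when product is scarce. Frozen C99, especially beyond a week, can thus preserve the plateau while distorting the points that determine Km. Therefore, react C99 immediately after purifying it.

Synthetic standards lack A and cannot expose it. However, a sound reaction sample diluted d-fold reads P/d against C99-matched standards. So serially dilute low-substrate reactions, and fit only where d × M stays constant.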